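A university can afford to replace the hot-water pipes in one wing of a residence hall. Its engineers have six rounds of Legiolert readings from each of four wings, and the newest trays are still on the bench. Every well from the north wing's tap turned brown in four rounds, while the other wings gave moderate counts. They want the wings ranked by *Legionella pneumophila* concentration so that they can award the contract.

A well of volume v stays negative only if it receives neither *L. pneumophila*, at concentration L, nor other signal-producing bacteria, at concentration F. Thus P(positive) = 1 − exp[−(L + F)v], and the tray estimates L + F.

Because taps harbor their own residents, F could dominate the north wing every round while being zero elsewhere. Before ranking wings or discarding trays, test random large and small positives from every tray by species-specific PCR under BSL-2 containment. If any fail, test the rest and recalculate from confirmed wells. Rank only confirmed concentrations.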